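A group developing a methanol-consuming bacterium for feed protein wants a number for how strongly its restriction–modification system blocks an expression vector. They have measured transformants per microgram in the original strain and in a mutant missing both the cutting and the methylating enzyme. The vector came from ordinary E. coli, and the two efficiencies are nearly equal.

A colony appears only if a plasmid passes every barrier, so the probabilities multiply. Let A be the efficiency without restriction, and let R be the fold reduction caused by the endonuclease. The wild type yields W = A/R.

Removing methylation may derepress a nuclease that reduces survival of methylated DNA by another factor, Q. The double mutant yields D = A/Q, and therefore D/W = R/Q. Equal efficiencies show only that R and Q are similar. Both could be large.

To isolate R, inactivate the endonuclease while preserving methylation. The second nuclease stays repressed, so this strain yields N = A, giving R = N/W for unprotected vector. Estimate log N minus log W across replicates, then exponentiate the mean and its confidence limits.

To probe Q, vary the DNA source. Vector grown in the double mutant lacks the system's mark and should transform that mutant better than wild-type-grown vector if the mark is attacked. Restoring the methyltransferase should push Q toward one, helping only methylated vector.

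How often Q matters is unknown. If both mutants behave alike across sources, D/W was adequate.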